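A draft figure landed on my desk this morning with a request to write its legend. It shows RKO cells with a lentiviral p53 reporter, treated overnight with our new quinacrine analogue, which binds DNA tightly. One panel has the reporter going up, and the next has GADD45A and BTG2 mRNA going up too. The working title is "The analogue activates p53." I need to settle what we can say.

These signals can arise through p53, or when an intercalator unsettles nucleosomes. That second route can fire an integrated reporter without p53 and, for at least one compound, native targets too. Labs disagree on how widely this happens, so I'll test it here.

I'll remeasure both panels, per cell, in parental and p53-knockout RKO. Etoposide, which leaves histones in place while breaking DNA, should lose its reporter response in the knockout. If our analogue's responses vanish too, the title stands. Meanwhile I'll write, "Reporter activity and transcripts rose; p53 dependence is untested."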